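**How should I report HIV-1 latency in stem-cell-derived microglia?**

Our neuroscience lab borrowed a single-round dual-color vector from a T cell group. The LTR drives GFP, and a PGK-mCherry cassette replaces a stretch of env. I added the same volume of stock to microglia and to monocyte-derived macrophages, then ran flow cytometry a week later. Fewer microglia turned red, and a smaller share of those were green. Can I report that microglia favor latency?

**Best answer:** You cannot conclude that yet, chiefly because of where mCherry sits. That stretch of env is also the intron between the tat and rev coding exons. A promoter cassette there can starve the provirus of both proteins, leaving cells dark that would otherwise be active.

Ask for an env-defective reporter whose cassette follows the second exons, around the env/nef junction. It will lack Nef, which is usually a worthwhile trade.

Your unequal transduction also matters. The silent share shrinks as infection rises, probably because cells with several proviruses make more Tat. Run a dilution series of each vector in each cell type. Plot green-and-red cells divided by all red cells against the percentage of red cells. Compare only where the infection ranges overlap, using Deming regression to allow for error on both axes.

Reports on placement disagree, and experience in T cells may not transfer to microglia. Check by transfecting each vector beside its parent and measuring spliced tat/rev relative to gag. Also test whether added Tat turns your red-only cells green.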